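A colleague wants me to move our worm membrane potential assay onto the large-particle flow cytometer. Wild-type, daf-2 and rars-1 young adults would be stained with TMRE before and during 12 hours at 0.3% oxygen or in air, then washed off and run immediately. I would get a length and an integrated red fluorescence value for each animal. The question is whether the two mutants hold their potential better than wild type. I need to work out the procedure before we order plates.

One number per worm won't tell me which structures hold the dye. After this much hypoxia, wild-type animals have TMRE-stained puncta alongside ordinary mitochondria, and in muscle nearly all coincide with mitochondrial protein aggregates. Both mutants have far fewer or none, and there are few in air. The cytometer will add that uneven contribution into its totals.

I can't write it off as background, since no one knows whether it reflects potential. If it is dye binding, the totals could conceal depolarization. If the puncta are still polarized, subtracting them would throw away real signal. How much they shift potential estimates isn't established either.

So I need images from the same plates. I'll set aside worms from all six groups, mount them immediately, and take ten-slice confocal stacks with the 63× objective at 8× zoom. Without knowing the condition, I'll count puncta per field on maximum projections and tabulate those counts apart from fluorescence. If they are scarce everywhere, the totals need no correction.

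If any group has plenty, I'll use the images to work out the strain differences in intensity with puncta left in and with them masked, detecting them the same way throughout. This is the deciding comparison, and the cytometer can't make it. If the answer is the same, I'll report both image analyses beside the flow data, noting which tissue I imaged.

If masking changes the answer, I'll image hypoxic worms given FCCP, first checking that their ordinary mitochondria go dark. Puncta that remain would justify trying exclusion, and I would base that comparison on images, because I can't mask a whole-animal total. Puncta that fade may be true potential signal. Then I'll give both results and call the difference in potential unresolved, whatever the cytometer says. I'm booking the confocal for the same day as the run.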